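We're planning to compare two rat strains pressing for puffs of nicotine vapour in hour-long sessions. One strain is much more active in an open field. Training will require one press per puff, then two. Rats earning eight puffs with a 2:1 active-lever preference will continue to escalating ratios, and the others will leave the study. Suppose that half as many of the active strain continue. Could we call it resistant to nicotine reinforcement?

Not on that evidence. You would stop observing each negative case at the moment you classified it, and until a delayed response begins, it looks just like none. Impaired versions of bacteria-bursting enzymes can seem inert in a short assay, then clear the suspension after a lag.

Your lagging response could be lever preference. With intravenous nicotine, some rats take substantial amounts but discriminate only at higher ratios, probably because pressing both levers initially earns enough. I suspect the same with vapour, which would exaggerate your strain difference, but it needs checking.

Run concurrent vehicle-vapour controls for each strain, with identical cues, as the equivalent of saline controls. Use the upper 95% confidence limit of their mean puffs in place of eight. Let rats above it enter escalation even without a preference, and count those reaching 2:1 over a window chosen beforehand as late acquirers. Report the proportions before and after adding them. A shrinking gap would point to delayed discrimination.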